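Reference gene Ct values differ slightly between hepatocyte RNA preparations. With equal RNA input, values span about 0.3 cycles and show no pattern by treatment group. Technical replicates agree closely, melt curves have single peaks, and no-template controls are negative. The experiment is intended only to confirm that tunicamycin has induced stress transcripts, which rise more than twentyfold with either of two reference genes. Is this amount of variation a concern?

No, a spread of 0.3 cycles is normal between RNA preparations. It corresponds to about a 1.2-fold difference at most, which small differences in RNA quantification and reverse transcription readily explain. Your twentyfold induction is more than four cycles, holds with either reference gene, and comes with no treatment-related shift in the references.

Go ahead with the usual ΔΔCt analysis, normalising to the mean Ct of the two reference genes and running any statistics on the ΔCt values from biological replicates. There is no need to repeat anything.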